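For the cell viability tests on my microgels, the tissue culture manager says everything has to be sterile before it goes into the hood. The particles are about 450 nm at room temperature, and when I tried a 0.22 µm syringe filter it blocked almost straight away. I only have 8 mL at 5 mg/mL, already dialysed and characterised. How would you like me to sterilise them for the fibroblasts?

I would autoclave them, trying 0.5 mL first. Use a loosely capped glass vial at 121 °C for 15 to 20 minutes on a liquid cycle, with the particles in pure water, because salt makes hot microgels aggregate. Let it cool, mix gently and repeat the DLS at room temperature and, if they are thermoresponsive, above the transition. If size and polydispersity are essentially unchanged, treat what you need and keep 1 mL as a reference. Weigh the vial before and after, and replace any evaporation with sterile water.

If the trial fails, or they contain degradable crosslinks or heat-sensitive groups, use 70% ethanol for 30 to 60 minutes, again testing an aliquot. Centrifuge and wash three times with sterile water, opening the tubes only in the hood, then remeasure the concentration. This disinfects rather than sterilises, so agree it with the manager first. It can also extract a loaded drug, in which case load afterwards from a filtered solution.

The filter blocked because the particles are twice the pore size. Warm filtration is only worth trying if they collapse to well below 200 nm, and could still cost much of your 40 mg. I would skip UV, which penetrates cloudy samples poorly.

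Before the assay, incubate a little treated stock in antibiotic-free medium at 37 °C for at least three days. Check for growth by microscopy or plating, since the microgels may cloud the medium themselves. Keep the stock to 10% of the well volume, giving a top dose of 0.5 mg/mL, and include a matching water control. Add cell-free wells containing particles too, as their scattering can distort absorbance readings.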